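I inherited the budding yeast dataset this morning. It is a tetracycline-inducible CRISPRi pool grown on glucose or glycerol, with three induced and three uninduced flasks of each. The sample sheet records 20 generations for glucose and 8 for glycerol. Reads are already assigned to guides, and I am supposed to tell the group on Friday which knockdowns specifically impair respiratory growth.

Twenty versus eight is what I need to handle first. I could divide by generations, but escapers or count floors might stop a guide at −4 in both media. That gives −0.2 against −0.5, a false respiratory hit that would replicate beautifully.

So I'll plot glucose log2 fold changes against glycerol ones. Unless they follow a straight line of slope 2.5, I'll work in doublings.

For adequately covered guides, I need n = m + log2((x + 0.5)/b), taking m as generations, x as induced counts per million and b as that medium's uninduced average. All six induced columns go through limma's cyclic LOESS together. The resulting n* becomes counts again through b × 2^(n* − m), which I'll rescale to original depth and round. Uninduced counts stay put.

Then I'll replot and test DESeq2's ~ condition * exposure interaction with an effect threshold. A slope near one means using an induction indicator, while 2.5 means keeping generations of induction.

This isn't well validated and could flatten a real global difference. I'll check that ribosomal hits are rare and request individual growth curves.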